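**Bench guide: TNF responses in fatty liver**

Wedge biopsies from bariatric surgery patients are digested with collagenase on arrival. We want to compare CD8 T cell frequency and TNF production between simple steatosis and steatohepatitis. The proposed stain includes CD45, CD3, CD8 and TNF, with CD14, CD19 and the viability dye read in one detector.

CD14 shares the exclusion detector, yet liver CD8 cells can carry it, and those that do are strong TNF producers.

1. Give CD14 a separate detector, because excluding it lowers counts and responses unequally across patients.
2. Gate live, single CD3-positive, CD8-positive lymphocytes first, which removes monocytes.
3. Set CD14 positivity with a fluorescence-minus-one control, checking cell size to catch doublets.
4. Report frequency and TNF for all CD8 cells and both subsets. Abundance varies between laboratories, so this shows what exclusion would cost in our biopsies.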